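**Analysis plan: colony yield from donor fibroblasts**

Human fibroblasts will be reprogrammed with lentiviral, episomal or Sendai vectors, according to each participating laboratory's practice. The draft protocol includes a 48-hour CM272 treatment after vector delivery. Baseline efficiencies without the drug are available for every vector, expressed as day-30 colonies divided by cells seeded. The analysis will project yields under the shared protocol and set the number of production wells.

The effect of CM272 on colony counts can reverse with the vector. Lentiviral and episomal yields roughly triple, whereas Sendai yield can fall to zero, probably because drug-induced interferon responses block vector RNA replication. We will therefore project each vector separately. Sendai production will omit CM272, with wells calculated as target colonies divided by untreated colonies per well. We will not compensate with additional treated wells, since each would face the same loss of reprogramming factors. Because evidence is sparse, three treated and three vehicle wells will test the combination outside production.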